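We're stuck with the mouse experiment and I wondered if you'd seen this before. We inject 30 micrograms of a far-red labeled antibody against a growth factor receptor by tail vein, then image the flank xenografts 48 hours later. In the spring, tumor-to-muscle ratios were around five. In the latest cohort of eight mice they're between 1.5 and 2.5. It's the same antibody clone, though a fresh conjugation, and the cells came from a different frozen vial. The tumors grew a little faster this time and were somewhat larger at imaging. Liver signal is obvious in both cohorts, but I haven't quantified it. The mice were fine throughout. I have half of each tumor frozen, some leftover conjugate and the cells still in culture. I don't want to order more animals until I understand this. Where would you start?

I'd start with the fresh conjugate. Too many dyes per antibody, or aggregation, can send it to the liver and weaken binding, while free dye makes the labeled dose lower than you think. Lower receptor expression in the new cells comes second, and tumor size third.

1. Reanalyze both cohorts today, using matched settings and separate values for tumor, muscle and liver. Dimmer tumors with brighter livers suggest the conjugate is being cleared, whereas dimmer tumors alone point toward the cells. If only muscle rose, check exposure and whether the chow changed, since alfalfa fluoresces in the far red. Plot ratio against tumor volume too.

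2. Measure the degree of labeling by absorbance, correcting A280 for the dye. Aim for about one to three dyes per antibody. Scan an SDS gel for free dye and use size exclusion for aggregates. Desalting fixes free dye, but overlabeling needs a new conjugation with less dye.

3. Run one flow experiment, which is the quickest way to separate antibody from cells. Titrate the conjugate and the unlabeled clone on current cells and a spring-era vial, detecting both with the same secondary. Include spring conjugate if any survives. Poor binding by the new conjugate on both implicates labeling, while poor binding by everything on current cells implicates the vial. In that case, thaw earlier stock and check identity and mycoplasma. Good binding doesn't exclude fast clearance.

4. Section the frozen tumors. Scan for residual dye first, then do H&E, CD31 and a receptor stain using a noncompeting antibody. Plenty of receptor with dye confined to the rim, or a necrotic center, suggests poor delivery. The fix is to image at the spring volume rather than on a fixed day.

If everything passes, try three mice with fresh conjugate and size-matched tumors, imaging at 24, 48 and 72 hours. Include an image just after injection to catch missed veins, and save a reference aliquot from every conjugation.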